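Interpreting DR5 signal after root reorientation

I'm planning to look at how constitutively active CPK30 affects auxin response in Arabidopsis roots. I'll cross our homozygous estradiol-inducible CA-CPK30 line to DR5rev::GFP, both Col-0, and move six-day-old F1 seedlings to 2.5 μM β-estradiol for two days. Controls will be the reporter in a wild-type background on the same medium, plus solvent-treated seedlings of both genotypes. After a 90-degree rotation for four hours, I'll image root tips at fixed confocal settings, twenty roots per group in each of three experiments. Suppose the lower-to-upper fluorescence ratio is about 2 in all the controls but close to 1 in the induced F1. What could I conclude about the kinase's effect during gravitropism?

A ratio near 2 shows that four hours is enough for the controls to develop the normal excess of auxin response on the lower flank. The F1 carries only one copy of each transgene, so you might wonder whether a dimmer reporter hides the gradient. However, reporter dosage affects both flanks alike, and the solvent-treated F1 has the same dosage and still gives 2. The estradiol-treated wild-type reporter likewise shows that the inducer alone does not flatten the response. The loss of asymmetry therefore tracks with induction of the kinase, and twenty roots per group in three experiments should comfortably distinguish ratios of 1 and 2.

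DR5 reports auxin-driven transcription, so the result fits impaired lateral auxin redistribution without identifying which step in gravity sensing, transport or response is affected.

You could conclude that inducing constitutively active CPK30 prevents, or strongly reduces, the normal asymmetric auxin response across the root tip at four hours of gravistimulation.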